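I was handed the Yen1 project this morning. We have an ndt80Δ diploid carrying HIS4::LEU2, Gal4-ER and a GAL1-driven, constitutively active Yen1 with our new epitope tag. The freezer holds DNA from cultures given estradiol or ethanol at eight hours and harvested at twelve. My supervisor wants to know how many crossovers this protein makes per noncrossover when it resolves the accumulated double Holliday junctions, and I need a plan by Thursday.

The bands in those samples will have two sources. One is the stockpile of junctions, and the other is fresh double-strand breaks, which keep forming during arrest and keep yielding noncrossovers. My instinct is to subtract the ethanol culture, but that assumes Yen1 leaves the second source alone. It probably cuts those young intermediates too, turning some future noncrossovers into crossovers. I would be subtracting background that never formed in the induced flask, and an evenhanded enzyme could look almost purely crossover-specific.

So the frozen DNA cannot settle this. I need the background to stop before Yen1 appears. Could I remove Sgs1 from the start? No, because the junctions I care about would then form poorly.

I will cross in REC104-FRB with RPL13A-FKBP12, fpr1Δ and tor1-1, which lets me end breakage with rapamycin. On the day, I will stain for Zip1 until 80–85% of cells are fully synapsed, probably at seven hours. Half the culture then gets 1 µg/mL rapamycin and half gets vehicle. Breaks should approach background in an hour, though I must pilot that. At eight hours I will sample, divide both flasks for 4 µM β-estradiol or vehicle, and collect until twelve.

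I need psoralen-crosslinked DNA cut with XhoI for junctions, and XhoI plus NgoMIV digests for products, expressed as percentages of lane signal.

I will read the rapamycin-only flask first. Its junctions and both products must level off, while noncrossovers keep climbing in the untreated flask. If they don't level off, I check depletion and postpone induction. Two-dimensional gels should show mainly interhomolog double junctions that vanish after induction.

Then, within the flask given both drugs, I divide the crossover gain since induction by the noncrossover gain since induction. I expect about one. With a single hotspot, I won't interpret small departures, and I will present the young-intermediate explanation as an inference.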